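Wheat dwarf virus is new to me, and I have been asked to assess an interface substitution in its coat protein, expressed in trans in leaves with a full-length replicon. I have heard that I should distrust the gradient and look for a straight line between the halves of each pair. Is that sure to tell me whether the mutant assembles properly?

It will tell me whether my preparation contains geminates, but it cannot separate failed assembly from geminates too weak to survive handling.

Wild-type coat proteins from three geminivirus genera make doubles, two adjacent round shells, when supplied this way. Certain begomovirus interface mutants band normally and make doubles with no detectable geminates. Whether this mastrevirus mutant does so is unsettled, so I will treat its pairs as either form until I see them.

I'll process wild type alongside it, dialyse both peaks, and put 10 μL on glow-discharged formvar/carbon grids for 5 minutes. Three water washes of 15–20 seconds each come next, then 15 seconds in 2% uranyl acetate, blotting and air drying. On coded electron micrographs, only a straight, full-width division will count.

I expect the control to show some, and will fix the preparation if neither sample does. With a good control, I'll report both geminate frequencies, calling their absence from the mutant an interface defect.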